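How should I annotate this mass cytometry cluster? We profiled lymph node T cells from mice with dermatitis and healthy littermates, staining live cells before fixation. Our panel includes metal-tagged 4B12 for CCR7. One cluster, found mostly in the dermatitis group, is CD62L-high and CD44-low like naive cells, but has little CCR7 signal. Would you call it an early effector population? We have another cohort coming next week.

Hold off on that label. CCL19 sitting on CCR7 can obstruct 4B12 whether the antibody carries a metal or a fluorophore. Naive cells from chemokine-rich nodes could thus form a separate cluster without losing any surface receptor.

Next week, divide each mouse's cold suspension in two, healthy mice included. Before staining or fixation, strip ligand from one portion with ice-cold 0.2 M acetic acid plus 0.5 M NaCl, and mock-treat the other. Quench at once in excess cold buffered medium, wash twice and apply the same panel and viability stain.

Reports of this effect are sparse and inconsistent, so first see whether CCL19 added on ice dims your control cells. Then find the shortest wash, around 15–60 seconds, that reverses this without harming viability, lineage markers or CCR7 on unloaded cells.

Compare background-subtracted medians in subsets gated without CCR7. Recovery to the washed healthy level favors occupancy, whereas falling healthy signal suggests acid damage. If the cells stay dim, investigate internalization and synthesis with permeabilized staining and mRNA.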